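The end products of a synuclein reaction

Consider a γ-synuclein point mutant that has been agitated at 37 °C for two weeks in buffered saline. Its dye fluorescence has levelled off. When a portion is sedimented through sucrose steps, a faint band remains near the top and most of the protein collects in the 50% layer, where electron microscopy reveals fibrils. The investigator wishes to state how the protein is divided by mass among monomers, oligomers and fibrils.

Pellet the fibrils before the sample meets any sucrose. Dense oligomers can share the 50% layer with fibrils, and microscopy cannot apportion their mass, but they stay in the supernatant after 30 minutes at 100,000g in reaction buffer.

Resuspend without sonication, save an unspun portion and perform that spin. Divide the supernatant concentration by the unspun concentration to obtain s. Because this soluble protein need not be monomeric, transfer it immediately to a 10–50% step gradient for 4 hours at 113,000g, with monomer, fibril and unspun controls alongside. Quantify every fraction by SDS-PAGE, allowing for volume, and check recovery. Let m be the proportion of recovered supernatant protein in the monomer control's zone.

The percentages are 100(1 − s) for fibril, 100sm for monomer and 100s(1 − m) for oligomer.

Confirm microscopically that the pellet is fibrillar and the supernatant's bottom fraction is not, lengthening the first spin if fibrils persist. Fragile oligomers may score as monomer. Hidden dense oligomers are documented chiefly for one variant, so measure each mutant instead of applying a fixed correction.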